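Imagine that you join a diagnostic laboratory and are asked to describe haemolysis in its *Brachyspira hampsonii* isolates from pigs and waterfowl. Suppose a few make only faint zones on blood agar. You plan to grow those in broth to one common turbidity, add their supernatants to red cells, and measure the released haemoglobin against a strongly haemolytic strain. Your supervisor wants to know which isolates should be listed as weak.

Matching turbidity makes the comparison fair, but it tells you about just one point in the culture's growth. Consider the related species *Brachyspira hyodysenteriae*. There, an isolate can be weak on agar, well below the strong reference B78T at OD600 0.25, and equal to it at 0.55. Two tests agree, and both miss what the denser culture shows. Whether *B. hampsonii* behaves this way is unsettled, so we borrow the procedure as a starting point.

First, and most important, take two harvests, at OD600 0.25 ± 0.05 and 0.55 ± 0.05. Check in a pilot culture that your strains reach those densities in your broth. Grow B78T and a known weak comparator to each density too, along with your strong *B. hampsonii* strain.

Second, put the supernatants on sheep erythrocytes. Fresh broth gives you the background, and 2% Triton-X gives you complete lysis. Read at 450 nanometres, and make sure that your strong and weak strains separate.

Third, compare like with like. Judge the thin culture against the thin reference, and the dense against the dense. Don't average the harvests, because you would blur the very change you are looking for.

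Fourth, if an isolate closes the gap, make twofold dilutions of its supernatant and the reference's. Why? Its output might respond differently to growth, but your assay might simply have run out of cells to lyse. Look at the dilutions where only some cells burst. If the gap returns there, you have not shown equal activity.

Finally, write down both results, since the later one does not cancel the earlier one. Neither is a forecast of disease in an animal. On your supervisor's list, mark an isolate weak/strong if it catches up and holds that match on dilution, and mark it weak if it stays behind.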